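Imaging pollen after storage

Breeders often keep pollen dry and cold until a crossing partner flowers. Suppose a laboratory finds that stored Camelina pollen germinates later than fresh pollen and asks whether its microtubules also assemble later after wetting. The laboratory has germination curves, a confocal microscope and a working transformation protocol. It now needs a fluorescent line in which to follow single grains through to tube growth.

The first candidate should be LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain. In Arabidopsis it labels grains and tubes, whereas EB1 fusions fail and tagged tubulins remain largely diffuse in grains, even under native promoters in their own mutants. Select moderate expressers showing filaments at both stages, and confirm normal germination, growth and fertility. Evidence comes mainly from Arabidopsis and laboratories' findings differ, so retest the marker in Camelina. Compare it with anti-β-tubulin staining of wild-type pollen, rejecting lines with excess bundling, before timing assembly in stored samples.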